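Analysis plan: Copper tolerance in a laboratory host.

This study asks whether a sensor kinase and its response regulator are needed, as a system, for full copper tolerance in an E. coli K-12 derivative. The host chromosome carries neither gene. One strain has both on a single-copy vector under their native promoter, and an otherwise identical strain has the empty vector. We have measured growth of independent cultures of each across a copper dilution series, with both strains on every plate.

We will compare the two strains directly. Separate kinase and regulator knockouts can mislead because the protein left behind may itself impair a trait. Here the cells contain both partners or neither, so that cannot occur and no additional mutants are needed.

For each culture, we will estimate the copper concentration that halves growth relative to its copper-free control. We will report the ratio between strains with a 95% confidence interval, accounting for plate. Meaningfully lower tolerance with empty vector will show that full tolerance requires the system in this host and medium.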